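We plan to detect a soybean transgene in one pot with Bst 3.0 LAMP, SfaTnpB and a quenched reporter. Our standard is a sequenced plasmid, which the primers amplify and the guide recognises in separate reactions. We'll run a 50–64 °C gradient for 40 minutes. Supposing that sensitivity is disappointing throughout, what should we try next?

Most people would suspect the primer or guide design, but both work on your plasmid. I would look at what changes when two reactions must share a temperature. A readout that generates many signals per target asks little of the step supplying it, so the combination can do best where that step is sluggish.

Your gradient is built around the supplier, LAMP, and is centred about 10 °C too high. With this pair, 54–65 °C gives ladders but no reporter signal, and whether heat or excess amplicon is responsible remains unsettled. You could end up discarding a good design.

Go cooler, even though SfaTnpB alone tolerates 55 °C. Run the whole mix at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies and matched blanks. The first two are just to bracket the optimum. Trust fluorescence above the blank even where there is no ladder, since the nuclease needs less product than a gel does.

Also check cleavage on heat-inactivated amplicon with and without primers and polymerase. If they suppress it, try primers at a third and the remaining LAMP reagents at 70%, with 250 nM nuclease, 750 nM guide and 250 nM reporter. Retest on diluted template, expecting the best sensitivity at 46–48 °C.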